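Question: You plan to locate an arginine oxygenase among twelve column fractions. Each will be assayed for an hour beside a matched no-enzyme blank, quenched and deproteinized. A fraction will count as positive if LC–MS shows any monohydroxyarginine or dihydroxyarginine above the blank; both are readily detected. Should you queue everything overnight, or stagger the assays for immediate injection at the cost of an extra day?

Model answer: Background oxidation by the assay reagents is the obvious worry, but the matched blanks account for it.

An overnight queue also gives unstable products time to become other compounds. Nδ,Nω-dihydroxyarginine can revert to monohydroxyarginine without enzyme, so a study of reaction order would need to age and reanalyze its samples to distinguish intermediates from breakdown products.

Such reversion misleads only when the conclusion depends on which hydroxylated species is present. Here either species scores as positive. Monohydroxyarginine formed by decay still descends from an enzymatic product, and an inactive fraction has no such product to lose. Some reversion may well occur, but the scoring is unaffected. Queue everything overnight and keep the fractions that exceed their blanks.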